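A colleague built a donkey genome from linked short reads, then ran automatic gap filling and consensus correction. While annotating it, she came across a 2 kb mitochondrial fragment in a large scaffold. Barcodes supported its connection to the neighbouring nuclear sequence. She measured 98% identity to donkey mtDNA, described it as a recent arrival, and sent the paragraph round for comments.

The placement is convincing, but the age rests on interior bases that the barcode check did not examine. Gap filling and correction can recruit short reads from real mitochondria, which may outvote the nuclear copy. An insert with 10% true divergence could be left with 2%, and would appear about one fifth as old. This route to error is inferred, and her value may well survive checking.

I would ask for one table before accepting "recent." It should list independently built donkey, wild ass, zebra and horse assemblies, with the locus identified through its flanks. Beside each occupied site should be its identity to a single donkey mitogenome, concatenated twice. A column of ticks for presence would conceal the problem. Absence requires flanks that meet, so a gap counts as unknown.

If other donkeys fall several points lower, she should amplify across the insert with primers in the nuclear flanks and sequence the product. Remapping the same short reads could simply repeat the error. Matching independent sequences, together with empty sites in close relatives, would justify her wording.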